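Why do good proteins fail when handled separately? A carrier domain cut from a polyketide synthase, which assembles carbon chains, can still be loaded with building blocks but give no product with its former neighbour. Losing the tether possibly makes their encounters unproductive.

Similarly, a nanobody against two paired histones gives blank blot lanes with either alone. Loaded together, they give a signal, probably by reassembling on the membrane. In each case, separation seems to take away something that the test depends on.

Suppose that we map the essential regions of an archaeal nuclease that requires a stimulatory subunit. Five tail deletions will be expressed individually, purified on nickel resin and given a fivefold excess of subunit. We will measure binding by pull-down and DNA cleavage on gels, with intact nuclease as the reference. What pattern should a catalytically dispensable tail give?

It could give binding without cleavage, just as an essential tail would. Each deletion starts out alone, like the single histone, and binding proves no more about function than carrier loading does.

Reuniting the parts may not suffice here. Truncations that stay inactive on mixing can work when co-expressed, probably because their partner doubles as a chaperone, while the intact reference works either way. Treat this as a possibility for the nuclease, and check it:

1. Co-express all five deletions and the reference with the subunit.
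2. Capture through the nuclease's tag and gel filter, discarding aggregates.
3. Compare with the mixtures at equal nuclease concentration and saturating subunit.
4. Read cleavage by either route as showing that catalysis survives the deletion.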